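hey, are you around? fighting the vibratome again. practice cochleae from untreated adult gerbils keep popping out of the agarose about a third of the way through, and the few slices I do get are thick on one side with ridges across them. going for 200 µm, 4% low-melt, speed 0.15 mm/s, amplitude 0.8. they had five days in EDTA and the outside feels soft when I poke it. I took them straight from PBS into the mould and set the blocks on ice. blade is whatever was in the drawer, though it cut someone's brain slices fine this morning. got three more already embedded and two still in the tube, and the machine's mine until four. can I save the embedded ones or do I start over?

You can save them, as the agarose peels off. My best bet is leftover mineral in the modiolus: five days can be short for adult gerbil, the outside softens first, and failing at the same depth suggests the blade is hitting something hard. Embedding straight from PBS probably weakened the grip too.

1. Test a cochlea that already popped out by pressing a fine needle into the exposed modiolus. If it's gritty or resists, unmould the three and return all five to EDTA. If it's rubbery throughout, go to step 3 and cut today.

2. Use plenty of 10% EDTA at pH 7.4, rocking at room temperature and changed daily. Allow another three to seven days, with the damaged one alongside as your test piece.

3. Re-embed just one first. Blot it well, open a small window in the capsule, and soak it in molten agarose at 37 to 40 °C for 15 to 20 minutes so the gel gets inside. Set it in fresh 4% agarose.

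4. Trim the block short and wide, leaving 2 to 3 mm around the tissue. Glue it to a dry plate and keep the bath cold.

5. Fit a new blade and tighten the holder, since a dull or loose blade also makes ridges and wedges, and cutting brain is an easy test. Keep 200 µm and your current settings, trying 0.1 mm/s and 1 mm amplitude if the tissue gets pushed along.

If that one cuts cleanly, re-embed the rest the same way. If fully softened cochleae still pull out, embed in gelatin and post-fix the block for a better grip, or use cryosections if thinner slices would do.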